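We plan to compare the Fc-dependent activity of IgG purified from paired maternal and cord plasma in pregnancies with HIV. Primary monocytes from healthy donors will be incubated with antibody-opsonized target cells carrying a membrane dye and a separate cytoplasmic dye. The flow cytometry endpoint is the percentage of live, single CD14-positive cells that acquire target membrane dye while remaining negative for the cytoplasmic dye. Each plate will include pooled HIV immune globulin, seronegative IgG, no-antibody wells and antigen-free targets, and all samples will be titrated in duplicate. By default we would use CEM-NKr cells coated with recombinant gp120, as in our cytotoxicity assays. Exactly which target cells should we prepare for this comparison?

The endpoint is trogocytosis: a monocyte takes up target membrane without acquiring cytoplasm. The target therefore needs to be an intact cell that retains both dyes and displays antigen consistently. Coated CEM-NKr cells meet those requirements, since gp120 binds their surface CD4 and they grow in suspension. Whole-cell engulfment and attached targets could mimic membrane transfer, but both carry cytoplasmic dye and are excluded by the gate. Spontaneous dye transfer is measured in the no-antibody wells.

Pregnancy raises a more specific concern, because maternal IgG can contain anti-HLA antibodies that bind a human cell line regardless of gp120, and their levels may differ in cord blood. Pooled seronegative IgG would not reveal this, but the antigen-free targets already in the design do when read against each sample. Antiretroviral drugs and complement could also differ between the paired plasmas, but IgG purification largely removes them.

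The remaining issue is antigen form. CD4-bound monomeric gp120 exposes epitopes that are mostly hidden on native trimers, and it lacks gp41 and quaternary epitopes. That would matter for a claim about clearing infected cells. The stated aim, however, is to compare Fc-dependent activity within pairs, and cord IgG is almost entirely transferred maternal IgG. Both members of a pair are thus tested against the same antigen with closely related repertoires, so an imperfect strain match should affect them similarly. Infected targets would introduce variable infection, Env expression and cell death without clearly improving that comparison. Saturation or a prozone could conceal a difference at one concentration, which the titration addresses.

None of these concerns poses much risk of distorting the paired result. The cells to prepare are the usual CEM-NKr cells coated with recombinant gp120 and labelled with both dyes, alongside identically labelled uncoated cells as the planned antigen-free control. The result will be a comparison of gp120-specific trogocytosis.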